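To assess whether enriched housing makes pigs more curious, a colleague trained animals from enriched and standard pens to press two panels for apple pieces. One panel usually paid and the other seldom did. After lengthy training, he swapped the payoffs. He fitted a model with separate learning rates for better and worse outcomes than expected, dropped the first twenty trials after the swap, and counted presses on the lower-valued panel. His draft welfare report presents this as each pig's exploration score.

The score cannot yet support a claim about curiosity. A pig that simply keeps pressing its trained panel earns a high score as soon as that panel's value falls below the other's. Neither precaution prevents this. Habit can persist well beyond twenty trials, and two learning rates still describe only how values change.

The revision should identify each pig's original favourite and report lower-valued presses towards and away from it separately, each divided by its stated number of opportunities. It should also score the stable period before the swap. Broadly random pigs should score high in both periods, whereas habitual or slowly relearning pigs should show their excess afterwards, on the trained panel.

He should then refit all trials using P(trained) = logistic(βΔQ + κΔH). The differences are trained minus other, Q is value, and H is a choice trace. Each trace begins at zero and moves a fitted fraction η towards 1 when its panel is pressed, and towards 0 otherwise. Greater κ means stronger habit, while smaller β means more randomness.

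Separation is not guaranteed. Unless he can recover each change from simulations of his schedule, he should write "lower-value choice rate" and offer both readings.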